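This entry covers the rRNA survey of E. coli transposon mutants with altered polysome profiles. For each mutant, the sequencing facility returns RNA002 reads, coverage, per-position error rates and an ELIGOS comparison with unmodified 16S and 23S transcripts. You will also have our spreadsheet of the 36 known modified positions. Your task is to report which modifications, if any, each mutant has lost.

1. Run the parent identically and mark each site it reveals, because scoring against all 36 exaggerates losses. Expect m6A2030, but not m6A1618, m4Cm1402 or the three m5C sites. Other labs' results are mixed, so verify this yourself.
2. Tune cutoffs on known parental sites, since they affect visibility. Start from a minimum odds ratio of 2.5 and a maximum adjusted P of 0.00001.
3. Scan about five nucleotides either way, because signals can be displaced.
4. Score absences individually, because shared chemistry does not mean shared detectability. Sites with poor coverage or no parental call are undetermined. The rest are candidates, so a missing A2030 suggests reduced RlmJ methylation even though a missing A1618 says nothing about RlmF.
5. Compare error rates to exclude threshold artefacts, which leave the rate at the parental level. Transcript-level rates support loss, and intermediate rates suggest partial modification.
6. Check the responsible gene and promoter, then confirm by SELECT or oligonucleotide mass spectrometry, because basecalling errors are indirect evidence.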